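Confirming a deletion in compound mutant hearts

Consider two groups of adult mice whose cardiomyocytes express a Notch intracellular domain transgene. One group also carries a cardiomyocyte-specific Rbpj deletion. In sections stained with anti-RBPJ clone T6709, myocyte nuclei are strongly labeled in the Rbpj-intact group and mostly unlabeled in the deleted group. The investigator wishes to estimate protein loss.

T6709 apparently reports Notch-activated RBPJ, so ordinary resting heart stains poorly and requires a total-RBPJ antibody such as D10A4. Here, however, the transgene supplies active Notch in both groups, and the intact hearts stain well. The usual comparison therefore applies. Count myocyte nuclei in matched regions, divide the positive fraction in deleted hearts by that in intact hearts, and subtract the result from one. Because the clone has not behaved uniformly across laboratories, confirm strong labeling of an intact heart in each staining run.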